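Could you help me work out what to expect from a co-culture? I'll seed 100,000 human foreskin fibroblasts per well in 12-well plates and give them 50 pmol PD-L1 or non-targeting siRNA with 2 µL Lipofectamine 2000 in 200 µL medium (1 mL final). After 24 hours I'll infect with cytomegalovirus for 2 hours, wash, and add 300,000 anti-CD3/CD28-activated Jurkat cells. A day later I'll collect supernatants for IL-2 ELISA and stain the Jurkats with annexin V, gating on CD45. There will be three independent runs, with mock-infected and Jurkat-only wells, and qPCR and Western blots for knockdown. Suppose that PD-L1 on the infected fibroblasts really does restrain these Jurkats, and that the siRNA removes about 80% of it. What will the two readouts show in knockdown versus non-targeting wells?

Let's start with the fibroblasts, which supply the inhibitory signal. Could transfection kill enough of them to mimic losing PD-L1? We have 50 nM siRNA and 2 µL of lipid in 1 mL, which are ordinary doses, and the non-targeting wells get the same treatment. To mislead us, the PD-L1 sequence would have to cause substantial extra cell loss. That is unlikely, and we would see it as a thinner monolayer. The wash also removes most leftover complexes before the Jurkats arrive.

Now we follow IL-2. Removing 80% of PD-L1 reduces PD-1 engagement, so activation signalling strengthens and more IL-2 enters the medium. Some could be taken up by the Jurkats or lost to plastic, but those losses would have to rise enough to cancel the extra secretion. Jurkats do not depend on IL-2 and normally accumulate it over a day, so the difference should reach the ELISA.

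Next we follow the dying cells. Some Jurkats leave with the supernatant, some stick to the monolayer, and some fragment. CD45 excludes fibroblasts but cannot recover missing Jurkats, so we should spin the supernatant, pool its pellet with a gentle rinse of the well, and keep shrunken cells in the gate. Recovery is then unlikely to differ enough to reverse the comparison. The cells we count will also include those dying from activation itself, which knockdown will not rescue and could slightly increase.

Under your assumption, we expect more IL-2 and, most likely, a modestly lower percentage of annexin V-positive Jurkats in knockdown wells than in non-targeting wells. Both should move towards the mock-infected values, probably incompletely, because some PD-L1 and the virus's other inhibitory mechanisms remain. IL-2 is the firmer prediction, and a small or flat annexin difference alongside higher IL-2 would still fit relief of PD-L1 restraint.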